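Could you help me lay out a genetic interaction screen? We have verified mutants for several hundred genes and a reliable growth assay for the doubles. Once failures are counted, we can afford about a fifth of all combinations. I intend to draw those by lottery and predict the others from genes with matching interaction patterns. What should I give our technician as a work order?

Use your lottery to pick reference genes, then have the technician cross each with the entire collection, including the other references.

Drawing individual pairs at coverage f = 0.2 leaves two genes sharing only f², or 4%, of their possible partners. The same budget supports references numbering 1 − √(1 − f), or nearly 11%, of your genes. That broader basis for matching profiles probably explains why panels can predict better at half coverage or less.

1. Test the choice first, because panels have not helped in every lab. If you can find a similar, dense map, mask it repeatedly to 20% both ways and compare accuracy.
2. Budget for some random validation pairs between nonreference genes.
3. With N genes, choose the largest reference count m whose cost, m(N − m) + m(m − 1)/2, fits what remains.
4. Identify neighbors by root-mean-square difference across shared partners.
5. Regress each pair's score linearly on ten scores joining either gene to the other's five nearest measured neighbors, plus 25 neighbor-to-neighbor scores.
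6. Correlate predictions with the validation scores, having withheld them from steps 4 and 5.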